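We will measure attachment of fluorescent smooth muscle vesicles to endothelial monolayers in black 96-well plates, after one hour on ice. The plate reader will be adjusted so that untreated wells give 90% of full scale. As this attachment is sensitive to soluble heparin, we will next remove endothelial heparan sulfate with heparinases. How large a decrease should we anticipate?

Reviewer's comment. Your forecast treats adding an inhibitor as equivalent to losing its target. That fails when the inhibitor also reaches related machinery. In sea urchin embryos, a high dose of the BMP inhibitor Smad6 alters more tissue than BMP loss does, probably because it silences the related Nodal signal too.

Heparin may similarly interfere with partners that native heparan sulfate leaves alone. You could be overrating heparan sulfate's help, and your reader would clip any large increase into apparently little change.

Please don't assume a decrease. Heparan sulfate can impede vesicle attachment even where heparin inhibits it, and with fibroblasts, digesting cells or vesicles can lift binding 2- to 2.5-fold. Findings vary between groups, so your pairing needs its own test. Run a pilot plate of mock and digested wells, confirm removal by staining, and include a known heparan sulfate-dependent ligand, whose binding should fall. Set the gain using digested wells, leaving linear room for five times the control signal.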